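Criteria fitted to conspicuous examples tend to miss the inconspicuous ones. In bacterial community sequencing, analysts may discard rare sequences until an artificial control mixture shows the correct number of species. Every member of that control is abundant, however, so the same cutoff strips real, rare species from natural samples.

Similarly, immunologists recognise Thetis cells in mouse lymph nodes by the protein RORγt. One subset makes so little that requiring it roughly halves that subset's count in young animals. In each case the errors fall on one kind of member.

**Worked case.**

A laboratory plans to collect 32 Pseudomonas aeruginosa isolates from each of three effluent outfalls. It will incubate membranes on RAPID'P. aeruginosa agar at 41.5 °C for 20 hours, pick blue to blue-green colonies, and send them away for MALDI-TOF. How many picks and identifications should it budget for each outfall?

The budget rests on a fixed description of a positive, applied before any other test. If most real cases fall outside that description, extra effort merely resamples the minority inside it. Colour here acts as the abundance cutoff or protein signal did, and a budget assuming that blue means P. aeruginosa would leave every outfall short.

Neither comparison supplies the yields, which are particular to this medium and rest on limited evidence. Most true effluent colonies are brown-tinged, and about four in five purely blue or green ones are something else. With brown and mixed shades included, allow 1.5 picks per isolate, or 48 per outfall. Restreak these directly on six plates of the same agar, incubated identically. This cheaply removes about a quarter while sparing almost all P. aeruginosa. Budget for about 36 identifications per outfall, and revise after the first batch.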